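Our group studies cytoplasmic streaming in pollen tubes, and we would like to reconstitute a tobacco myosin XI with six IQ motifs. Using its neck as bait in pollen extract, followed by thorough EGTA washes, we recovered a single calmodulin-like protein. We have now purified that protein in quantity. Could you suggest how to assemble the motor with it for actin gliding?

Include ordinary plant calmodulin too. Your hit withstood washing, but calmodulin may occupy most of the active neck and rinse off in EGTA.

Repeat the capture in 1 mM calcium beside 1 mM EGTA, using bait without IQ motifs as background. Regardless of recovery, assay calcium-free gliding while titrating your protein, calmodulin (0–10 µM), and both together. Flooding the motor with your protein could displace calmodulin and slow it. Should calmodulin accelerate gliding and your protein counteract it, coexpress your protein and add only calmodulin, at saturation, to assays.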